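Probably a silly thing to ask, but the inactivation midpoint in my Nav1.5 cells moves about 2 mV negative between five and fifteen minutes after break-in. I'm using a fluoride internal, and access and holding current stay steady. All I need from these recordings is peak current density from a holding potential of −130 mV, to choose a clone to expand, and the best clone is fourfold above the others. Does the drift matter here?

No, the drift doesn't matter for choosing a clone. A small negative shift after break-in is normal for Nav1.5, including with fluoride internals. At −130 mV nearly all the channels are available, so 2 mV should change the peak by a few percent at most, far short of a fourfold difference. Expand the best clone, and freeze some early-passage vials in case expression falls with time.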